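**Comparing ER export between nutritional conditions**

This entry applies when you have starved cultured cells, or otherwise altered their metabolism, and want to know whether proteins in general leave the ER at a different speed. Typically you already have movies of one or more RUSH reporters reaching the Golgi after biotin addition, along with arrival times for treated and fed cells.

An arrival curve arises from successive events: biotin enters the cell, the reporter leaves its streptavidin hook, and the freed protein travels. A treatment that hinders the first two can delay every RUSH cargo, so their agreement cannot establish a general export defect. Steps 1, 2 and 7 matter most.

1. **Add a different release mechanism.** Use a fluorescent cargo fused to self-aggregating mutant FKBP, freed by 50 µM synthetic ligand (SLF). It does not depend on biotin.

2. **Add an untriggered, endogenous cargo.** Image knock-in SNAP-tagged ERGIC-53 every few seconds under inclined illumination. Align new peripheral puncta at appearance and measure their initial intensity slopes. This bypasses release, though recycling makes it a proxy.

3. **Prepare fed, 2-hour and 24-hour groups for every assay.** Brief starvation tests whether slowing is detectable. By a day, the added assays can read normal while RUSH still lags, but establish the timing in your own cells.

4. **Dissolve triggers in each group's medium.** Otherwise you may refeed the cells during measurement.

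5. **Record Golgi intensity G about every minute until it peaks.** Use a Golgi marker, because starvation fragments the organelle. Fit (G − Gbaseline)/(Gmax − Gbaseline) to 1 − exp(−kt), adding a lag if the residuals require one. The half-time is ln(2)/k.

6. **Start with about 20 cells per condition and three independent experiments.** Give treated-to-fed ratios and confidence intervals by assay, because pooling hides disagreement.

7. **Require all three assays to agree before claiming general slowing.** A RUSH-only delay is specific to the cargo or assay. COPII levels and exit-site counts cannot break a tie, as both can fall while transport recovers.

8. **Investigate disagreement.** Raise biotin until kinetics stop changing in each condition, and put one cargo in both release systems. These checks are sensible but untested. A delay that follows the release system suggests an artefact.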